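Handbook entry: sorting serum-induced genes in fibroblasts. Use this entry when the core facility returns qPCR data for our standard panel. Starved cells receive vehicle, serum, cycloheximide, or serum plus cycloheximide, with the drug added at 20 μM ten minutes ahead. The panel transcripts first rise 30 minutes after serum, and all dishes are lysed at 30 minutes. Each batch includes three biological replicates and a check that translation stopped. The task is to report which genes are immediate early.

1. Compare the harvest time with the first rise. Resistance can mislead when measured well after onset, because RNA can keep accumulating in cycloheximide and conceal an earlier deficit. Our dishes are lysed as induction begins, so there has been no interval for catching up, and the standard comparison applies.
2. Confirm that serum significantly induces each gene, since a tiny denominator makes the next calculation unreliable.
3. Convert Ct values to normalized linear quantities, because the formula subtracts amounts of RNA. Calculate inhibition as 1 − (B − U)/(S − U), where U is vehicle, S is serum and B is serum plus drug.
4. Repeat with 1 − (B − C)/(S − U), where C is drug alone. This allows for an additive drug effect. Flag any gene whose class changes.
5. Report inhibition below 20%, including superinduction, as immediate early. Report 20–80% as probable second phase, and over 80% as clear second phase if the drug alone does nothing. State these cutoffs, since they are conventions.

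No additional harvest is required for this panel.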